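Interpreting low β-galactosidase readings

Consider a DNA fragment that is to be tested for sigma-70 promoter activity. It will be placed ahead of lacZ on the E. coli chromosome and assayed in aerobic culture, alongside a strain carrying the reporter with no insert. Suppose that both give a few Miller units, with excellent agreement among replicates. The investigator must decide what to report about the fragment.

These readings leave the question unresolved. A fragment's own background can be roughly half the no-insert value, so a functioning promoter may merely bring the total level with that control. Precise replication cannot repair the wrong baseline.

Inactivate every candidate promoter facing lacZ by replacing the conserved −11 adenine of its −10 element with thymine, leaving length and junctions alone. Assay intact, mutant and no-insert strains together in one host, using at least three independent cultures each. Score the fragment as active whenever mutation reproducibly reduces expression.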